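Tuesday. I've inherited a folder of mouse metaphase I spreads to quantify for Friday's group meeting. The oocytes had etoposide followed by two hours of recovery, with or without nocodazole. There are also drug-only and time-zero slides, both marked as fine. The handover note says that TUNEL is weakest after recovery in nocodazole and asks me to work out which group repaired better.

I can't rank them by brightness yet. Damage plus recovery without a spindle disorganises bivalents, and surviving breaks probably become harder to label. Neither control covers that, since one lacks damage and the other lacks recovery. So I'll first count cruciform bivalents in the recovered groups. If the nocodazole ones have lost their shape, I'll present their weak TUNEL as probable under-detection and leave repair unresolved. I'll also request comet assays on matching groups, because they don't rely on enzyme access. I'd only say "better repair" if the tails agreed.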